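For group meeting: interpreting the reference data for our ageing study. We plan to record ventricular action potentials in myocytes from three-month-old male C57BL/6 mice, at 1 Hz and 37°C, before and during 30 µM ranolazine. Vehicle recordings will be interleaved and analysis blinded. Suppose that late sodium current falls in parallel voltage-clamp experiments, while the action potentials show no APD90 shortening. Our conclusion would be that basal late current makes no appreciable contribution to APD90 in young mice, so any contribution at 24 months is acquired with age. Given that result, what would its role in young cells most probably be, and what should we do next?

Does an unchanged APD90 mean the blocked current did nothing? Only if the drug changed nothing else. At 30 µM, ranolazine isn't selective. It inhibits potassium current as well as late sodium current, and those actions pull duration in opposite directions.

Does that matter in mice? Its best known potassium target is IKr, which contributes little in adult mouse ventricle. That weakens the obvious objection. But mice repolarize through several other potassium currents, and I can't assume this dose spares them. The parallel voltage clamp won't tell me, because sodium recordings normally suppress potassium currents.

Could the cell itself change during recording? It exchanges contents with the pipette, and pacing alters its sodium and calcium loads. Interleaved vehicle recordings cover that drift. They don't cover its response to the drug. Less sodium entry can alter calcium release and exchanger current, which shape the late tail. So APD90 reports a net effect.

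Is the mouse action potential too brief for late sodium current to count? I doubt it. Early repolarization is fast, but APD90 falls in a slow tail. Net current is small there, so a little inward current can shift the timing. And the voltage clamp would show that young cells have some.

What about 24 months? Ageing can change potassium currents and calcium handling too. Shortening in old cells could therefore reflect a different balance of drug effects, without any newly acquired role.

I think late sodium current most probably makes a modest contribution in young cells, masked by opposing ranolazine actions. I'm only moderately sure of that, but confident the proposed conclusion doesn't follow. Next, I'd repeat the recordings at both ages with low micromolar tetrodotoxin, confirming late current block and a largely preserved upstroke. Shortening in young cells would show that the contribution precedes ageing.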